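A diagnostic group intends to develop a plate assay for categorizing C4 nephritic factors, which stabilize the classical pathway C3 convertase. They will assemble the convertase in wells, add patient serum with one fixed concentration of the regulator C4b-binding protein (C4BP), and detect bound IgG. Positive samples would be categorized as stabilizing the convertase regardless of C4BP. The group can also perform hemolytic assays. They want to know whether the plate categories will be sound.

**1. What does a positive well leave unanswered?**

It does not show whether the antibody works with the partner protein present. With C3 nephritic factors, most sera that stabilize only under properdin blockade remain ELISA-positive with 2 µg/mL properdin, which lowers their binding only partly. Those sera look independent on a plate and negative in a whole-serum functional assay.

**2. Will C4 nephritic factors behave likewise?**

They might, but a different antibody and partner need their own check. The group should take a few plate-positive samples and measure convertase stabilization hemolytically with and without C4BP, removing it from the test sample as well. C4BP itself speeds decay, so each condition needs matching normal controls and its own cutoff, such as the healthy mean plus three standard deviations after excluding outliers.

**3. How should the results guide development?**

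Stabilization in both conditions supports independence. A C4BP titration on the plate may help when compared with functionally typed samples. If any positive sample stabilizes only without C4BP, the group should assign categories by the paired functional test and report the plate result simply as binding.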